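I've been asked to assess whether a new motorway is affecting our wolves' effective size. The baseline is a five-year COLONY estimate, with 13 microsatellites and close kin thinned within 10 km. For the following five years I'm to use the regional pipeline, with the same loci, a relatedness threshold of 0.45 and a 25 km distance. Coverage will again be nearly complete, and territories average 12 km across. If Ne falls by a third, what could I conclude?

The two numbers would have passed through different filters, one confined to a family's ground and one extending well outside it. When the rule for inclusion changes between measurements, their difference contains the effect of the rule. I can't even assume its sign, since a broader rule alters both who remains and how many.

It's tempting to argue that removing more siblings ought to raise Ne, making any fall all the more convincing. But in wolves genotyped this completely, the move from 10 to 25 km can by itself take 35-45% off the estimate. Perhaps neighbouring breeders get discarded, or perhaps smaller samples give lower values with few loci. The cause is untested and the support is modest. Still, it could account for the whole decline, so I could conclude nothing about the motorway.

I'll process both periods at 10 km, close to territory size, and repeat both at 15 and 25 km, recording sample sizes and comparing only like with like. For each period I'll check the estimate against pack number, which approximates demographic Ne, using the closing years if the population is growing. I'll report a decline only if it appears at a fixed distance that tracks that benchmark.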